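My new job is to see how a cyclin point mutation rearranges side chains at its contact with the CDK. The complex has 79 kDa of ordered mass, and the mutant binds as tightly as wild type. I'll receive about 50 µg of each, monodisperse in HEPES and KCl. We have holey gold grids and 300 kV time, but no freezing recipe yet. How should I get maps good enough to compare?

An interface mutant immediately suggests subunits falling apart, but the unchanged affinity lets me put that aside.

More important is that I'll be comparing fine detail between samples that each choose their own orientations on the grid. In a thin film, a particle may nearly always show the same face, probably because that face sticks at the air–water boundary. Its map gets smeared along that view, and two maps with different coverage can differ even when the structures don't.

Small CDK–cyclins in plain buffer can be severely affected. I could miss a real side-chain movement or attribute a streak to the mutation. Detergent might demand more protein than I have, and tilting would give thicker effective ice with incomplete recovery.

So I'll tackle orientation in the sample, and order the lysine-rich, 21-residue additive peptide now. At 200 µM it can allow maps near 2.3 Å from only 0.4 mg/mL protein. The evidence is slim, so both proteins get peptide-free controls. I'll dilute into 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂, add peptide on ice, apply 4 µL at 5 °C and 100% humidity, and blot for 1–2 seconds. After at least 500 movies per condition, I'll compare angular distributions and directional resolution in 3D. The main collections wait until one shared condition gives broad coverage and unstreaked density for both mutant and wild type.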